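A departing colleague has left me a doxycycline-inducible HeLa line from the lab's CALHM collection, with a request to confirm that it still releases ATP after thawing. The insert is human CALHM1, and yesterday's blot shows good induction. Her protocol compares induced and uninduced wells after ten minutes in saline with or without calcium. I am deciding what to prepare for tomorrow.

Lowering external calcium can only reveal channels that are at the surface and respond to it. Location is probably why CALHM6 stays silent in such tests, and why I would give macrophages three hours with poly(I:C), LPS and ARL 67156 in normal medium to study it. This insert is CALHM1, though, which meets both requirements. I will follow her protocol, calibrate luciferase in each saline, and subtract the uninduced cells' response to calcium removal from the induced cells' response.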